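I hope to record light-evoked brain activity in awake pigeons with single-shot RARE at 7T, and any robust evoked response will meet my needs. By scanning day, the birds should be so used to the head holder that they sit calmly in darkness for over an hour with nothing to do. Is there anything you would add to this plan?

That idle hour in darkness stands out, because habituated pigeons can close their eyes and look asleep. Check by filming with the lights alone, and keep your plan if eyes stay open and responses hold steady.

If they look asleep, arrange approved overnight water deprivation and deliver a 0.2 ml sip during every light, with the lower jaw unrestrained. In your setup, pigeons drink with hardly any added head motion or loss of image quality. An alerting effect remains unproven, so confirm that their eyes stay open. Then collect your data and present them as light-plus-water responses.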